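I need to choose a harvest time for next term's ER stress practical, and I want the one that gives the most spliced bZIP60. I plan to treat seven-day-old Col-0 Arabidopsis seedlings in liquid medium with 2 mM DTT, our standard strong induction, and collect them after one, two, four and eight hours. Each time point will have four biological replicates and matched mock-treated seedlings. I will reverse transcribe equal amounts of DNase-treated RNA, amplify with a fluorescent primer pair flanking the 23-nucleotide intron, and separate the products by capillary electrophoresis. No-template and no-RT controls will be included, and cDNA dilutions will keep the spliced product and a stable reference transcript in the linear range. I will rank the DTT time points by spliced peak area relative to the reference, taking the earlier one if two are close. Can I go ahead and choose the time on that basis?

The unspliced transcript will change over these eight hours along with the spliced one, and both use the same primers. That could distort the ranking if the PCR ran toward a plateau, because a given amount of spliced template would face more competition in some samples than in others. My cDNA dilutions address this, since a spliced peak that scales with input is unlikely to be limited by competition. Any slight advantage for the shorter product should apply at every time point.

The two products could also form heteroduplexes, taking a varying share of the spliced strands out of their peak. That is mainly a problem of late cycles and native separation. I am staying in the linear range, and ordinary fluorescent fragment analysis denatures the strands and easily resolves 23 nucleotides. Each labeled strand carries one dye, so peak area should follow molecule number.

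Seedlings at eight hours will have been stressed for longer and may yield less RNA or have a different transcript pool. Equal RNA input and a stable reference cover that well enough for my purpose. They will also have spent longer in the medium and reached a different time of day, but the matched mocks will show whether either induces splicing by itself. DTT will gradually oxidize, so the later samples may be experiencing a weaker stimulus. That would matter if I wanted to explain why splicing declines, but the students' DTT will age in the same way, so it is part of the protocol I am choosing a time for. Genomic DNA would give the unspliced size, and the DNase and no-RT controls deal with it anyway.

The measure also fits the aim. I want the most spliced transcript, so spliced area over reference is more direct than the fraction spliced, which could rise merely because the unspliced form fell. The true maximum may lie between my harvests, but I only need a good, convenient time for a class. Four replicates should reveal any difference large enough to matter there, and if the response is broad and flat, taking the earlier time costs little.

I am confident this will support the choice. I will go ahead as planned and pick the time with the highest normalized spliced signal, taking the earlier one if two are close.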